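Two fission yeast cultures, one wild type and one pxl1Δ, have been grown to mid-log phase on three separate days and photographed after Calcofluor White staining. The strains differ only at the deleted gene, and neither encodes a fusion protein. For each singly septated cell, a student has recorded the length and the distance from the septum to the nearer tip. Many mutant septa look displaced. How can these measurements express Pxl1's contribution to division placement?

A septum forms where the ring finally settles. In a cell of length L, a central septum lies L/2 from either tip. If the nearer tip is a distance d away, the displacement is L/2 − d. Scaling for cell size gives percent offset = 100 × (L/2 − d)/L.

The fraction of septa above 10% offset reflects a baseline in wild type, and that baseline plus the deletion's effect in the mutant. Subtraction isolates the effect unless something shared acts differently on the two strains. GFP-Bgs1 does so: it partly rescues pxl1Δ but cannot improve already centered septa, leaving the deletion's effect minus the rescue.

These strains encode no fusions, and the stain was added only for scoring. The rescue term is therefore zero, and ordinary subtraction is right.

Plot both offset distributions, calculate the mutant fraction minus the wild-type fraction for each day, and report the mean difference with a confidence interval across days. That value estimates Pxl1's contribution to septum placement as it stands.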